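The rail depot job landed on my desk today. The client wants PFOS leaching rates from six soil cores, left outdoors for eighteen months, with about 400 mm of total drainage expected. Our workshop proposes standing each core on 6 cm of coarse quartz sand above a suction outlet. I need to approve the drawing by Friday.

Under suction that sand will hold air, and PFOS collects at air-water interfaces. How much drainage would it take to get through?

I need D = L(θ + KA), with thickness L and operating water content θ. Interfacial area comes from the retention curve as A = (ρg/γ)∫h dθ, integrating suction head from θ to saturation, with water density ρ, gravity g and surface tension γ. Provisionally taking θ = 0.07, A = 43 cm⁻¹ and a partition coefficient K = 0.15 cm gives 65 mm per centimetre, or 390 mm. That is practically the whole experiment, and I would be reporting falsely low leaching.

K is poorly established, but trying 0.03–0.6 cm gives about 80–1,550 mm. Even the lowest exceeds my allowance of 40 mm, a tenth of total drainage.

I'll redraw the base as fine stainless mesh on a perforated plate. Since that is untested, I'll run PFOS and bromide through it at realistic unsaturated flow. A generous flush could pass misleadingly. Finally, I'll extract the base with its retained water and balance that against soil and leachate.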